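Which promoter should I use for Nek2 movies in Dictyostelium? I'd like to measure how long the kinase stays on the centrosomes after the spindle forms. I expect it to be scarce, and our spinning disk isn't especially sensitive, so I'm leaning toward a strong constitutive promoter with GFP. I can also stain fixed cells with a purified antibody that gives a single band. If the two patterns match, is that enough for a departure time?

Keep Nek2's own promoter by making a knock-in, and get your brightness from the tag. In Dictyostelium, overexpressed Nek2 stays centrosomal throughout the cycle, so you would see no departure. The knock-in is detectable there only around mitosis. A match with staining won't establish the timing either. One single-band Nek2 antibody also stains permanently, which may reflect cross-reaction or a real pool that the knock-in misses.

Place codon-optimized mNeonGreen and a blasticidin cassette between the last 500–700 coding bp, without the stop codon, and 500–700 downstream bp. Add no promoter. Linearize, transform mScarlet-α-tubulin cells, select at 4 µg/mL Blasticidin S and verify by genomic PCR. For a dim signal, use two differently encoded Neon copies joined by a GSSGSS linker.

Settle log-phase cells for at least 30 minutes and keep them dark in low-fluorescence medium at 21 °C for at least 17 hours. Refresh with medium containing 2 mg/mL ascorbic acid, then take about ten slices, 0.3 µm apart, every 15 seconds. Report departure as the time after microtubule breakdown at which the knock-in spot falls to background.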